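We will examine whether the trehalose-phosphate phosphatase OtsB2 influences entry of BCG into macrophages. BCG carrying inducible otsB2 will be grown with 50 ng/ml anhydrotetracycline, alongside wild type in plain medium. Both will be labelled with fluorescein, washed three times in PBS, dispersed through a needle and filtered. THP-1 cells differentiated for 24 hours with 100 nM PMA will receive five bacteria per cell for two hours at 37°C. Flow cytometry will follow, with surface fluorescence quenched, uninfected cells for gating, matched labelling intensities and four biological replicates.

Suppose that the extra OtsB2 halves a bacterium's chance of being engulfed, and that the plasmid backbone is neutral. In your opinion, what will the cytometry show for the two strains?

Your cytometer will measure fluorescein protected from the quencher, which mainly means internalised bacteria. If OtsB2 did nothing, the strains should look alike unless something else separated them.

One candidate is anhydrotetracycline, which only one culture receives. It would need to alter uptake substantially, but 50 ng/ml is a routine, subinhibitory dose for mycobacteria, and three washes leave the macrophages negligible exposure. Wild type grown with inducer would confirm this, though I expect no difference.

Phagosomal acidity also dims fluorescein. However, BCG limits acidification, the incubation is short, and dimming shared by both strains largely cancels. Nothing here suggests a strain difference large enough to mask a twofold effect.

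Finally, the percentage of positive cells saturates, because a cell counts once however many bacteria it contains. As a rough Poisson illustration, dropping from one bacterium per cell to half takes positives from 63% to 39%.

I expect clearly lower uptake for the OtsB2 strain, with fewer fluorescent macrophages and about half the wild-type mean fluorescence across all cells after subtracting the uninfected background. The percentage positive will fall by somewhat less than half, approaching half if uptake is sparse.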